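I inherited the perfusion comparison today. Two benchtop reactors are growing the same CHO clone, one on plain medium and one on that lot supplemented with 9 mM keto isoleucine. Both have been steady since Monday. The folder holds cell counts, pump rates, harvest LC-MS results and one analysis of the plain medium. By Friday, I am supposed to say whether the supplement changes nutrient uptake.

I should measure riboflavin in both feed bags, with a labeled internal standard, before calculating anything. Keto isoleucine may have removed half or more before the cells saw it, and borrowing the plain medium's value would turn that into apparent uptake. That estimate is too shaky to use as a correction. Normal thiamine won't reassure me, since it stays level despite forming adducts. I'll take each reactor's own inlet minus outlet, multiply by perfusion rate, subtract the loss rate in cell-free medium under reactor conditions, and divide by viable cell density. If riboflavin is low, I'll test restoring it before blaming the supplement directly.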